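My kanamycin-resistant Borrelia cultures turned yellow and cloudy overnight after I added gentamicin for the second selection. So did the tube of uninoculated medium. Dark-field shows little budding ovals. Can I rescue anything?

Probably not, and restarting is safer. Budding ovals are almost certainly yeast, which neither antibiotic kills. The uninoculated tube implicates the gentamicin stock if it received any, and otherwise the medium or handling.

1. Autoclave the affected tubes, discard the suspect reagents and clean the cabinet and pipettes.
2. Prepare fresh, filter-sterilised gentamicin and BSK. Incubate medium alone and with each antibiotic for several days to check sterility.
3. Restart from your frozen kanamycin-resistant stock, repeating the transformation if necessary.

If a culture is irreplaceable and still contains motile spirochetes, pass it through a 0.45 µm filter into fresh medium today. Some Borrelia get through while yeast stay behind. Amphotericin B at about 2.5 µg/mL helps suppress stragglers. Reclone any survivors and check both markers and plasmid content before freezing.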